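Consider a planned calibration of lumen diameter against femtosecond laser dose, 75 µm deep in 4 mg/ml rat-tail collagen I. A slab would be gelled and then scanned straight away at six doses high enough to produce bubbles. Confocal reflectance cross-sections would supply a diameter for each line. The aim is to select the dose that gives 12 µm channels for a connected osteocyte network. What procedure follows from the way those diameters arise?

Each diameter results from two events. First a bubble opens a space in the collagen, and then the bubble collapses. The final image records only the space that survives. In freshly gelled collagen of this type, a cell-sized space closes during collapse, while in day-old gel it persists. It follows that the proposed calibration would make adequate doses look ineffective, because their lumens would vanish before measurement. To relate diameter to dose, cast the slab a day early, store it hydrated for 24 hours, and only then scan the six doses.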